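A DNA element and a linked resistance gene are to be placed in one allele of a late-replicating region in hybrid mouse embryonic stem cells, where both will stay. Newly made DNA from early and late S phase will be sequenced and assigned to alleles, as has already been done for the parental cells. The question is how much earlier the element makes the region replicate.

The retained marker brings an active promoter. With timing defined as log2(early/late), subtracting the homolog and then the parental allelic difference leaves:

advance = element effect + marker effect + their interaction.

Isolating the element therefore requires a neutral marker. The customary mouse PGK promoter can itself advance late DNA, probably through elongation. Human PGK rarely does, unless it drives a long transcript. So choose sequence-verified human PGK with a short, terminated transcript facing away from long genes. Direct comparisons are scarce, so confirm that the cassette alone causes no advance at your site.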